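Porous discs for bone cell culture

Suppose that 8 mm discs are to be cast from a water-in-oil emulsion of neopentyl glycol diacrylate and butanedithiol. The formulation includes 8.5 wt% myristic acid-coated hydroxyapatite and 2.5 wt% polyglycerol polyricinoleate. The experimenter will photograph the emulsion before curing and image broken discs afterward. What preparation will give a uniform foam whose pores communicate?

Each pore in a micrograph is the space left by a water droplet, and each window is an opening in the wall between two droplets. An emulsion can therefore survive perfectly well and still yield isolated pores.

To obtain windows, disperse the particles in the monomers and shake in two of three water portions separately. Next add the surfactant, diluted with its own mass of the thiol, and shake in the remaining water. The emulsion is stable, and at this particle loading the foam is modestly interconnected.

Combining both stabilizers beforehand seems more natural, but preliminary observations are that no stable emulsion forms. Similarly limited evidence shows closed pores when surfactant follows all the water. The cause is unsettled, although a delay may allow particles to anchor at the droplet surfaces first.

Because outcomes vary among laboratories, prepare a small batch by each of the three routes, holding dose, dilution and agitation constant. Record any separation and search fracture surfaces for windows by electron microscopy. Cast the discs by the simplest route that yields stable, open foam the bone cells tolerate.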